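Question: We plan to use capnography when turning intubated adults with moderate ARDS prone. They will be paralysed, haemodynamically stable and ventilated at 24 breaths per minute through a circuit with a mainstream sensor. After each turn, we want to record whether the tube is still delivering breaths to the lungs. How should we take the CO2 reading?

Best answer: You are sampling an uneven system that never gets time to settle. Such a sample can understate what is inside, probably because the slow parts contribute too little. In ARDS, end-tidal PCO2 runs about 11 mm Hg below arterial. That gap isn't fixed dilution, since a 10-second inspiratory hold and a 4-second expiration remove it on average.

Your patients may well have the gap, but it can only mislead someone who uses the reading as an arterial value. You are asking whether CO2 keeps coming back through the tube, and a waveform 11 mm Hg lower answers that equally well.

Use ordinary capnography at the existing settings. Watch through the turn, confirm a sustained waveform with each breath afterwards, and check tube depth and chest movement as usual.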